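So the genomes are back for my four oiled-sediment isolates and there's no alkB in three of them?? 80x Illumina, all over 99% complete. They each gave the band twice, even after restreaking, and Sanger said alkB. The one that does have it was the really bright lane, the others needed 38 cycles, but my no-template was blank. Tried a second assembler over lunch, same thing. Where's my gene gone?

Most likely those three never had it, and the PCR picked up a trace of DNA or amplicon, probably from your bright isolate. Trace signals can survive restreaking, and Sanger identifies the template without showing whose it is. At 80x, with two assemblers agreeing, losing the same gene three times is unlikely, and a real genomic target should appear by 25 to 30 cycles. A blank no-template control doesn't cover contamination during DNA preparation.

Align the three Sanger reads against the fourth isolate's alkB. Identical sequences, particularly from different taxa, would all but settle it. Then map the raw reads to those sequences. No reads, or a stray few, means the gene isn't in the sequenced genome, while normal depth means the assembly missed it. If the Sanger sequences differ, consider a low-level companion organism, possibly carried-over sediment DNA or, less likely, an unstable plasmid, and repurify from a culture grown on alkane.

For a bench check, make fresh preps away from the positive strain and gel area, using new reagents, filter tips and an extraction blank. Run 30 cycles, with 16S as a template control. If doubt remains, run qPCR against a single-copy gene, with standards for both. Carriers have roughly one or more copies per genome, while a thousandth or less indicates trace template.

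They could still degrade oil, so search the genomes for CYP153, almA and ladA, and test growth in mineral medium with 0.1 to 0.5% hexadecane against a no-carbon control. For now, record only the bright one as alkB positive.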